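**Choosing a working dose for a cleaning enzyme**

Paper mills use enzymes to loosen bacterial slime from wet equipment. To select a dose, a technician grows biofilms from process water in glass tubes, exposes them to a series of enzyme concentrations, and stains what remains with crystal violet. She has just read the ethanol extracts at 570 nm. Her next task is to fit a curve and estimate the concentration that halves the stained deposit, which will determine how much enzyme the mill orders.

Before fitting anything, extract the same tubes again with 10% (v/v) acetic acid. Drain every tube, including untreated and apparently clean ones, and add as much acid as there was ethanol. Wait one hour, then read at 570 nm against acetic acid. Where color survives, repeat across the series until readings approach the blank.

This matters because ethanol may recover a different proportion of dye at each dose. If intact slime retains more than digested slime, the untreated reference reads too low and the enzyme appears weaker than it is. Even a smooth curve through tight replicates would then suggest too high a dose.

Prepare standards in both solvents and uninoculated blanks with and without enzyme. For each extract, dye mass = blank-corrected absorbance × dilution factor × volume / standard-curve slope. Report both fractions and fit the curve to their sum, remembering that it represents matrix as well as cells.

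Whether a particular enzyme changes recovery has to be checked. Divide ethanol mass by total mass at each dose. If that proportion is constant or nearly one, ethanol readings suffice.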